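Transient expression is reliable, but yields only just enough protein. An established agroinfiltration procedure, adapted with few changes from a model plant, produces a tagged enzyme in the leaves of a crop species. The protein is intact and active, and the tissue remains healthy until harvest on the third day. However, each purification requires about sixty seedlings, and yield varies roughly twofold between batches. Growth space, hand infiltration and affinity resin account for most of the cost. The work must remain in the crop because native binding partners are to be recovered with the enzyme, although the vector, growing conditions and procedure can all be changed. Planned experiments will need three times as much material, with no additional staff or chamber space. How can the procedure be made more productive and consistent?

I would test the strain and vector first, because healthy tissue and intact protein suggest room for more expression per seedling. A strain borrowed from a model plant can cost most of the yield, so compare GV3101, EHA105 or AGL1, and LBA4404. LBA4404 can give roughly ten times GV3101's expression in cotton, yet barely works in some species.

Compare your construct with a version carrying the P19 silencing suppressor and translational enhancers, such as pEAQ-HT, and with a geminiviral replicon. Replicons may give the larger gain, but depend on the host and can cause necrosis. Harvest on days 3, 5 and 7, since the model plant's timing may be too early.

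Then tune the procedure around the winner:

- Compare OD600 0.3 and 0.8, with 200 µM acetosyringone.
- Vacuum infiltrate whole batches to save labour and even out coverage.
- Fix seedling age, watering and culture growth phase, and hold plants at about 22°C after infiltration, since heat reduces transfer.
- Titrate the resin down until enzyme appears in the flow-through.

Screen by activity in leaf discs from about six plants per condition, then confirm over three batches. Judge the finalists by partner recovery per tray, because extra enzyme may outstrip its partners and simply fill the resin. Check a wound marker too, since stronger strains can provoke stress that may change the partners. If the complexes survive freezing, pool frozen harvests to smooth out variation.

If partners prove limiting, improve extraction or try mild crosslinking. For long-term demand, consider a stable line, or hairy roots if the partners occur there.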